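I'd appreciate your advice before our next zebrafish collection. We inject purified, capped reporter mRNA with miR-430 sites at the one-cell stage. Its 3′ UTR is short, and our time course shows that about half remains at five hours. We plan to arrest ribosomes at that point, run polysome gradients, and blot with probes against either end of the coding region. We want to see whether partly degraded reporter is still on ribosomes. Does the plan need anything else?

A polysome blot records the balance between intact messages arriving and older ones being destroyed. When a gene keeps producing an unstable transcript, new copies overwhelm the fragments, and it helps to halt transcription for roughly a half-life before freezing ribosomes. Your reporter arrives once, through the needle. The embryos have no template from which to replenish it, so go ahead as planned. A transcription inhibitor offers no enrichment here, and early treatment would block production of miR-430 itself.

Collect around five hours, while decay is under way and signal remains. Arrest elongation as you normally do, lyse cold, and fractionate the cleared extract. Pool enough embryos to detect minor bands, and run uninjected RNA as a size and integrity reference.

Look in the polysomes for shorter species that retain the 3′ probe region but lack the 5′ one. Inject siblings with a site-mutant reporter, which should produce far fewer of them. Finally, include a ribosome runoff control to check that their position in the gradient depends on translation.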